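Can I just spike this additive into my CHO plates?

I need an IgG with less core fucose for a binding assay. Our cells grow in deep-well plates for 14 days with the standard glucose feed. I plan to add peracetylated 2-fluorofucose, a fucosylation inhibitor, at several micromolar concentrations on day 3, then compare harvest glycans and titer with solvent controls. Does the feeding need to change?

Best answer: No, go ahead. Spikes can mislead with sugar precursors such as galactose or L-fucose, which may look inactive on top of full glucose yet work when they replace a substantial share of it. That finding varies between labs and could reflect ratio, dose or timing, so anyone screening precursors should check both regimens in their own cells.

Despite its name, your compound is an enzyme inhibitor, so it need not supply any share of the sugar. Keep the glucose feed, add your boluses, and choose the lowest effective concentration with acceptable titer.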